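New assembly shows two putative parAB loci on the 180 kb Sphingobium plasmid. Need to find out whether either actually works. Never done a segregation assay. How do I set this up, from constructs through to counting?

Clone each locus into an unstable low-copy vector and see whether it slows plasmid loss without selection.

1. Choose a backbone that replicates in Sphingobium, ideally your plasmid's minimal replicon in a cured or related strain, avoiding incompatibility with the resident plasmid. Check kanamycin sensitivity for selection, since streptomycin resistance is usual.
2. Type IA ParB can spread from parS and silence vector genes, giving a false negative. If either locus looks type IA, flank the cloning site with lac operators, put lacIq on the backbone and omit IPTG, so abundant LacI can block spreading. This may not carry over to Sphingobium, so compare with and without lacIq.
3. Build empty vector and one construct per locus, including parAB and about 500 bp on each side to capture the promoter and likely parS sites. Sequence them, and add a known stabilising locus as a control if available.
4. Pilot the empty vector. You want at least half the cells to lose it within about 50 generations.
5. Grow three independent transformants per construct with selection at 28 to 30 °C, then wash and sample for generation zero.
6. Dilute 1:1,000 into antibiotic-free medium and regrow, giving about ten generations per passage. Continue for five to eight passages.
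7. At each passage, plate dilutions without antibiotic. Patch 100 colonies onto selective and then plain agar, scoring only those growing on plain agar.
8. Plot percentage resistant against generations and compare loss rates across replicates.

Slower loss indicates stabilisation, and losing that benefit after an in-frame parB deletion ties it to the partition system. Check a few sensitive colonies by PCR, and vortex well before plating, since clumps inflate retention.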